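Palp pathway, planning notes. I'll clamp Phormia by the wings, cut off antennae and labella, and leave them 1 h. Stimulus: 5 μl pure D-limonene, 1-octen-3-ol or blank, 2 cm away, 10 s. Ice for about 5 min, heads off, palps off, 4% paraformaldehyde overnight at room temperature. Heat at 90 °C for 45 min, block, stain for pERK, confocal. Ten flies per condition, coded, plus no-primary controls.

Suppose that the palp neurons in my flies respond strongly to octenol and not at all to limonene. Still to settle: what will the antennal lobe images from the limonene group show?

ERK is phosphorylated within minutes in strongly activated neurons and dephosphorylated afterwards, so staining gives a snapshot of activity shortly before fixation. With the antennae gone, olfactory input to the antennal lobes comes from the palps, whose axons end in a small set of glomeruli. If limonene does not excite those neurons, it gives them no reason to raise pERK.

Could fixative vapour or handling label those glomeruli anyway? The flies are chilled and the palps removed before the heads enter fixative, leaving little chance for an odour response. Acute signalling from the surgery has an hour to subside. Any residual signal from injury, room air, cold or staining is shared with the blanks and would not be specific to limonene, while the no-primary controls will show autofluorescence and secondary antibody binding.

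The limonene images should therefore look like the blanks, with perhaps some faint background but no added labelling of palp glomeruli. The octenol group should show distinct labelling there, confirming that the method can detect a response.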